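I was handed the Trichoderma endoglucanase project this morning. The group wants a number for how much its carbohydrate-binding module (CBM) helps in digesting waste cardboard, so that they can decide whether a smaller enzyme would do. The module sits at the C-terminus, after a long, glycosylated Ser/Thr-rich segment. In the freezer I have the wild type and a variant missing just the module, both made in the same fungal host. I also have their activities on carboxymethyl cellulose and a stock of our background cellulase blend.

What would these two tubes actually tell me? The variant still carries the linker, and that remnant could drag its performance on cardboard below that of the naked domain. I might credit the CBM with several times its net worth and reject a usable small enzyme. The soluble activities cannot settle this. Linkers do not behave consistently from one report to another, so I have to test ours.

I therefore need the naked domain from the same host. I will locate its last helix on a homologous structure and keep a few extra residues, because a flush cut risks lowering the melting temperature. I will melt all three proteins and digest well below the least stable one's value.

Next come molar titrations into the blend, spanning at least two orders of magnitude and crowded at the low end. Calling the equal-glucose dose at a fixed time D, I want D(naked)/D(wild type) for the net benefit and D(variant)/D(naked) for the remnant's effect. Flat curves make these ratios jumpy, so I need replicates and several targets. If the remnant clearly costs us, I will present both figures, with the net benefit first.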